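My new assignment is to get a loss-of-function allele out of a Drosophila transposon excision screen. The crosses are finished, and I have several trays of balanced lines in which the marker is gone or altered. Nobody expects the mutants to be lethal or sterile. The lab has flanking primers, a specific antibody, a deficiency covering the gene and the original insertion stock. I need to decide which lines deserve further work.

The step that matters most is staining every line before I throw any away. Sorting by PCR would be quicker, but it misses tiny changes and anything beyond the primers. Protein can be absent even when the element has left completely and the exons are intact, and viability will not reveal that here.

First I will choose a tissue rich in the protein and confirm that the signal vanishes in a known null or homozygous deficiency embryos. Then I will stain homozygotes, or excision-over-deficiency animals, together with positive and null controls. PCR can run alongside, but a normal band will eliminate nothing.

From unsaturated images, I will take S as the structure's mean intensity minus background in the same image. Residual signal is (S_line − S_null)/(S_control − S_null), and variation among control animals sets my cutoff. Reproducibly dim lines stay. Normally stained lines can go if nothing else suggests a lesion, although staining can miss inactive protein that keeps the epitope and isoforms that lack it.

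Next I will cross candidates to the deficiency and any independent null, scoring staining and a quantitative phenotype against the corresponding heterozygotes. Those that fail to complement get a cDNA rescue test.

Then I will sequence the whole locus, introns included. The reference genome cannot separate new lesions from strain polymorphisms, so I need the parental chromosome and a precise excision that itself has normal protein and phenotype. If I find only a small noncoding change, I will check its conservation across Drosophila species and keep the confirmed allele however harmless it looks.

I cannot predict how many such lines I will find, since the precedent is a single allele. The genetics will implicate the gene without proving which change is responsible, and a rearrangement could escape me. Blank staining could also mean a strong hypomorph, so key results need an independent allele.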